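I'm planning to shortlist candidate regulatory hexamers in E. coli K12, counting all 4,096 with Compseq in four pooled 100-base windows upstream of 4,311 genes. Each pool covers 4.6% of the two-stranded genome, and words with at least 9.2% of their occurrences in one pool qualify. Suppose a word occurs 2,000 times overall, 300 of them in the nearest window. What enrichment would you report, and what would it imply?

With 2,000 occurrences counted over both strands, you would expect 92 in a pool covering 4.6% of the sequence. Your 300 represents 15%, against a qualifying count of 184.

Screening 4,096 words in four pools raises the possibility of chance hits, but the sampling standard deviation here is only about 9.4. The threshold is roughly ten standard deviations above expectation, and your word is about 22 above. Neither some 16,000 comparisons nor modest clumping from self-overlap could explain that. Chance matters mainly for rare words with only a handful of expected hits.

Base composition matters more for interpretation, because upstream DNA is AT-rich. As a rough illustration, 57% AT against 49% genome-wide would enrich an all-AT hexamer about 2.5-fold, while leaving a balanced word almost unchanged. For a very AT-rich word, compare against the pool's own composition before ranking it highly.

I would report 3.3-fold enrichment over the genomic expectation and shortlist the word. It is clearly concentrated just upstream of genes, which makes it a candidate without establishing a regulatory function. Its position will help you interpret it: a purine-rich word peaking about 5 to 10 bases before start codons, for example, would suggest a ribosome-binding site.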